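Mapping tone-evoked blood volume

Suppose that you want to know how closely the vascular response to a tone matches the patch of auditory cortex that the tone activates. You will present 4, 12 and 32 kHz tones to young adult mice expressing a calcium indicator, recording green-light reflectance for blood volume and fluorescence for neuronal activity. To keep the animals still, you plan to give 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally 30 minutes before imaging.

The animal's state is the most important choice in this experiment. Evoked blood volume changes depend heavily on arteriolar dilation, which this dose of chlorprothixene severely diminishes in the auditory cortex. Wide-field calcium responses barely change, although responses in neuronal cell bodies are substantially weaker. A crisp fluorescence map beside a faint reflectance map could therefore be mistaken for naturally poor coupling. The loss of dilation is known from example recordings, which do not establish its average size.

Laboratories also differ in the effects they see, so test your own preparation as follows.

1. Habituate a few mice to head fixation, and choose arterioles that you can find again and resolve well enough to measure.
2. On separate days, image those vessels awake, under chlorprothixene and under 1% isoflurane, using identical tones. Record running during awake sessions, because movement complicates the comparison.
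3. If you normally give chlorprothixene before isoflurane, add a session with both. The effect of this combination on dilation is not established. If it blunts the response, try leaving out the chlorprothixene first.
4. Measure each vessel's resting diameter, D0, and its evoked peak, D. Compare D0 and the fractional dilation, (D − D0)/D0, across conditions. Do not substitute calcium amplitude for this measurement.
5. Choose a regimen for any sessions that cannot be done awake. Retain chlorprothixene if it preserves dilation, and use about 1% isoflurane if only chlorprothixene blunts it. If both do, try another regimen or work entirely awake.

Isoflurane has costs of its own. At 1%, dilation is larger, arrives later and spreads further than in the awake animal, and neuronal responses change too. Above roughly 1.5%, vascular responses tend to weaken.

An isoflurane map would therefore misrepresent the normal spatial match between activity and blood volume. Since that match is the question here, collect the main maps in awake mice.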